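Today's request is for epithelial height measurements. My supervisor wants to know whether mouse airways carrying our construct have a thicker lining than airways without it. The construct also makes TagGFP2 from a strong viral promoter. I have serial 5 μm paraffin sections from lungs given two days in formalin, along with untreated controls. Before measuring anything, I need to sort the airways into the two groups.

Ordinarily I would begin with heat retrieval and an antibody, but that assumes embedding has left no fluorescence. Cells full of TagGFP2 need only retain a little to be seen, and retrieval might ruin a signal I could have photographed within the hour.

So I'll start with a treated slide and an untreated one. They get warmed to roughly 60°C until the wax just runs, then 3 minutes in each of two xylenes, 95% ethanol, 75% ethanol and water. I'll mount them in aqueous antifade with DAPI, locate the airways by their nuclei and photograph immediately through the widefield FITC cube. Both get the same unsaturated exposure. An airway qualifies if it has clearly outlined green cells, much brighter than untreated epithelium, with no matching red glow.

My negative group needs more care, because dimly expressing airways placed there could blur a height difference. I'll assign those only after immunostaining the next section. Since experience elsewhere is inconsistent even with strong reporters, that run will include a known expressing lung to compare with its direct image.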